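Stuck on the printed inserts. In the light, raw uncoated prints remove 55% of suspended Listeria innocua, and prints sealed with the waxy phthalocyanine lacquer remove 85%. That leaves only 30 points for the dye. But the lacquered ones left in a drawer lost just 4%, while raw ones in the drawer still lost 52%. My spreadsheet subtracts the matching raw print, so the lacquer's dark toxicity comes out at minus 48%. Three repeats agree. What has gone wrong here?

Your measurements are probably fine, but the raw print is the wrong blank. It removes about half the cells without dye or light, and the lacquer seals away whatever causes that. Subtracting it corrects for a loss the coated prints no longer have, which produces the minus 48% and shortchanges the dye.

Compare the lacquered prints in light and dark instead, dividing survivors rather than subtracting percentages. With 15% surviving against 96%, you have an 84% light-dependent reduction, or about 0.8 log. The raw prints give 45% against 48%, so light alone does very little. The lacquer's dark effect is at most about 4%, well within normal plating noise.

Most likely, cells are sticking to the raw surface or lodging in its pores and layer lines. If these are resin prints, leaching of uncured material is the other good candidate. To tell them apart, soak a raw print in sterile buffer for your usual exposure time, remove it, and add bacteria to that liquid alongside a fresh buffer control. A drop in counts points to leaching, which calls for more washing and post-curing. If counts hold, rinse an exposed raw print, vortex it in buffer with 0.05% Tween 80 and plate the washings. Plenty of live cells would confirm attachment, although recovery will be incomplete.

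For the next run, make your blank a print sealed with the same lacquer minus the dye. Test both coatings in light and dark, in triplicate, with a no-print suspension in each condition. If the dye is itself the waxy film, a thin paraffin coat is a reasonable stand-in. Keep the dark samples wrapped in foil beside the lit ones and check their temperatures, since a drawer may be cooler and coloured prints warm up under a lamp.

Meanwhile, keep your three repeats. Calculate log10(dark count/light count) for each, report the mean and spread, and show the raw prints separately.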